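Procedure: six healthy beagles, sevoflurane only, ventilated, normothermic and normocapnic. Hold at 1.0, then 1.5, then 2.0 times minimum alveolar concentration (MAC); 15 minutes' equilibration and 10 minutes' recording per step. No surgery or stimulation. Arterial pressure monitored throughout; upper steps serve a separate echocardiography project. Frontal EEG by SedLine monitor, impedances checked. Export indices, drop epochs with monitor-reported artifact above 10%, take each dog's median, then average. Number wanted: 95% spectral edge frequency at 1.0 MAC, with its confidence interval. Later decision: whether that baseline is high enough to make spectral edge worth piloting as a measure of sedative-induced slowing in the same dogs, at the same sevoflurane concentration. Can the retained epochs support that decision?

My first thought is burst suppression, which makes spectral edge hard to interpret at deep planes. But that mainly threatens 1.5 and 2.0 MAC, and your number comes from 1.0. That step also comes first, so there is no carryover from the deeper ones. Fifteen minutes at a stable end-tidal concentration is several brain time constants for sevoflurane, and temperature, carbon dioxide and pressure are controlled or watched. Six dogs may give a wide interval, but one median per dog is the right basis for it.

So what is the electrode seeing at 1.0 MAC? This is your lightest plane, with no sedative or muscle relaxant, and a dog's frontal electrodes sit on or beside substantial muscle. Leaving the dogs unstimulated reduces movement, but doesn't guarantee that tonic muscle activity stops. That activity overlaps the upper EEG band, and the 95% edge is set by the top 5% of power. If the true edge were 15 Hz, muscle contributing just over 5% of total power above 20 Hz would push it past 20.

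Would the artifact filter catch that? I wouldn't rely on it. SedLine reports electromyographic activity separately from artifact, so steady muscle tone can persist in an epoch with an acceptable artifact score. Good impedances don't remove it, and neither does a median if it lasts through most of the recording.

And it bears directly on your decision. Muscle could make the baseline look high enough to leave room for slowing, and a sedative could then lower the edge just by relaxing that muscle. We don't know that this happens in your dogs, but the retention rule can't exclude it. Still, the rule needn't exclude it unaided, so I should ask whether these recording conditions make enough muscle activity likely to spoil a decision about piloting. Your dogs will have spent fifteen minutes at a concentration that prevents movement in half of animals given a painful stimulus, and they receive no stimulus at all. They are warm, so shivering is unlikely, and ventilated to normal carbon dioxide, so they shouldn't be straining to breathe. I'd expect fairly quiet muscles and continuous EEG, with the odd twitch having little effect on a ten-minute median.

You are also asking only whether there is room for slowing in these same dogs at this same concentration. That needs an approximate baseline, which six medians and their interval can supply. Whether a sedative lowers the edge, and why, is for the pilot to establish. Whatever the filter discards at the two deeper steps never enters this number.

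So yes, the retained epochs can support your decision, and I'd run the procedure as written. The muscle index comes out with the other exported indices, so glance at it as you calculate each dog's 1.0 MAC median.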